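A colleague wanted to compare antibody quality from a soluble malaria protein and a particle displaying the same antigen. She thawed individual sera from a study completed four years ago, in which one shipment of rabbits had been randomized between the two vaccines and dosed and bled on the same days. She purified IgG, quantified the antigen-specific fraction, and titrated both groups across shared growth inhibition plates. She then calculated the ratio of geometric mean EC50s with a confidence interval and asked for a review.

The analysis is appropriate and can go forward as it stands.

Stored sera deserve a second look when they represent one vaccine and animals immunized at another time represent the other. Potency per microgram of specific IgG can vary between rabbit cohorts, perhaps two- to threefold on the limited evidence available, and sharing an assay plate does nothing to remove that. Such a comparison needs a freshly immunized comparator.

Here, however, both groups came from one randomized shipment and were dosed and bled together. Whatever was particular to that cohort applies to both vaccines. The sera are also the same age and were measured side by side, so changes in the assay over four years do not separate the groups. Her comparator is already concurrent, and more rabbits are not needed to provide one.

She should report the ratio as calculated, using one EC50 per animal and noting as lower bounds any that never approached half inhibition. If the interval includes one, she should claim equivalence only if the whole interval lies within a margin chosen beforehand.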